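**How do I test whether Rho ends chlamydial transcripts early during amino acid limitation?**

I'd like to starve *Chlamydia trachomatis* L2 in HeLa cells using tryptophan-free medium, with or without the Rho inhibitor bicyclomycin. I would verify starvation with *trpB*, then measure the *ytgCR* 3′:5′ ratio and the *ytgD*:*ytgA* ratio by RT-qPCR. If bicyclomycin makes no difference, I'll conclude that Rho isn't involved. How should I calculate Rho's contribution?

**Best answer**

First make sure there is a fall for bicyclomycin to reverse. Tryptophan-free medium raises *trpRBA* roughly a hundredfold in 6 hours, yet it doesn't lower the *ytgCR* ratio. Indolmycin and interferon-gamma do. Your starvation check could pass while your inhibitor comparison tells you nothing about Rho.

1. Run a pilot with replete medium, tryptophan-free medium, and tryptophan-free medium plus 120 µM indolmycin, which stops tryptophan from being loaded onto its tRNA. Use the same HeLa cells throughout and treat from 8 to 28 hours after infection.
2. Measure *trpB* and both ratios in each sample. Your *ytgCR* amplicons should lie on opposite sides of the three adjacent tryptophan codons. Take *ctl0174* as the unaffected control, and avoid *ompA*, which this regimen also polarizes.
3. Calculate each ratio as 2^(upstream Cq − downstream Cq), provided both efficiencies are near 100%, and divide by the replete value.
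4. Choose the treatment from the *ytgCR* result. If both treatments lower it, medium is enough for that response. If only indolmycin does, keep the drug. If neither does, stop and troubleshoot. A drop in *ytgD*:*ytgA* shows that you can detect polarity, but it might occur at a different depth of starvation.
5. Repeat the replete and chosen conditions with and without bicyclomycin, matching solvent and harvest time across independent infections.
6. For each ratio that clearly falls, calculate the fraction rescued as (starved with bicyclomycin − starved) / (replete − starved). Without a fall, the denominator is near zero and the answer is meaningless. Check also whether bicyclomycin shifts the replete ratio.

After indolmycin, expect bicyclomycin to rescue *ytgD*:*ytgA* but not the ratio within *ytgCR*. The two responses differ in mechanism, so report them separately. Run the pilot first, and judge Rho's role only for ratios that your treatment has actually lowered.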